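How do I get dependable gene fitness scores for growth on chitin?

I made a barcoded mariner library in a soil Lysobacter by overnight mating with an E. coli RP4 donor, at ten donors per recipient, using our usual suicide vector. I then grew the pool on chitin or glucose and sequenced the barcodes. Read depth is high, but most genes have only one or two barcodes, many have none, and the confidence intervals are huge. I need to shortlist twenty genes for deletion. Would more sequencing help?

More reads will mostly recount the same mutants. Reliable scores need several independent insertions per gene, so the remedy is a richer library, and I would examine the mating first.

Ordinary suicide vectors carry no entry-exclusion gene. With donors in excess, recipients undergo repeated mating and can die, taking their barcodes with them. Adding more donors can worsen this lethal zygosis.

The key repair is to put RP4 trbK on the DNA that gets transferred, behind a promoter and ribosome-binding site that function in Lysobacter. Recipients can then limit further mating themselves. Expression confined to the donor will not protect them.

Next, decide where it goes. The established position is within the transposon, but permanent expression might shift your fitness scores or hinder subsequent RP4 crosses. Build a backbone version alongside it and compare them, since the transient protection expected there is unproven. In both, avoid your isolate's CRISPR targets and delete or methylate its restriction sites, because degraded DNA cannot supply TrbK.

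Run triplicate matings with and without trbK at 1:1, 10:1 and any other ratio you intend to use. Keep recipient numbers and duration identical. Start with your overnight incubation, as Lysobacter may need a long mating.

Afterwards, select against donors and count all viable recipients as well as those with insertions. Calculate survival as viable recipients after mating divided by viable recipients in a mock mating without donors. Losses that grow with donor excess and shrink with trbK support the diagnosis. Maximise the absolute mutant count per mating, because a frequency among survivors conceals deaths. Cut the ratio or duration if losses persist. The benefit varies by host, and will probably be small if your isolate already survives well.

Finally, tune transposase expression, since keeping cells alive does not ensure efficient insertion. Verify that the number of unique barcodes has risen, then repeat the chitin experiment and make your shortlist.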